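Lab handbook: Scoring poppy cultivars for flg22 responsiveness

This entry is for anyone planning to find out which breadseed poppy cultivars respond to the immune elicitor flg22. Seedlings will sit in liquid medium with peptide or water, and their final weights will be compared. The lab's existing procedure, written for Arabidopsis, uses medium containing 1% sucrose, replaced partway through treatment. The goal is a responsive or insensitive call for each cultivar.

Poppy needs treatment medium that has no sucrose and is never replaced. Under the Arabidopsis procedure, most responsive cultivars show no clear inhibition, and an occasional one responds inconsistently.

1. Grow seedlings for 2–5 days on solid Murashige and Skoog (MS) medium with vitamins and 1% sucrose, under 16-hour days at 23–25 °C. Sucrose is fine at this stage.

2. Transfer them to 24-well plates holding 500 µL per well of sucrose-free liquid MS with vitamins, plus 5 µM flg22 or water. Leave them for 5–7 days without refreshing. This step matters most. Sucrose may mask the response, or refreshing may weaken it or add noise. Since the cause is not established, make both changes.

3. Weigh at least eight seedlings per treatment, compare each cultivar with its own water control, and repeat independently. Expect treated seedlings to be about a quarter lighter, which is a weaker effect than in Arabidopsis.

4. Use Arabidopsis to verify the peptide. It responds in refreshed sucrose medium, so its success cannot show that the conditions suit poppy.

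5. If growth shows no response, check the reactive oxygen burst with luminol on adult leaf discs or Amplex Red on seedling roots. Both detect poppy's response. Avoid luminol on whole sucrose-grown seedlings, which misses it, and callose staining, which fails to separate flg22 from water in responsive poppy.

6. Retest any negatives or cultivar differences recorded under the Arabidopsis procedure, because they may reflect the assay conditions.

7. If you need to know whether sucrose is responsible, compare flg22 and water with and without 1% sucrose side by side. Keep MS strength equal and refresh nothing, so that the media differ only in sugar.

Record a cultivar as insensitive only when it fails both the sucrose-free, unrefreshed assay and the reactive oxygen check with peptide known to be active.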